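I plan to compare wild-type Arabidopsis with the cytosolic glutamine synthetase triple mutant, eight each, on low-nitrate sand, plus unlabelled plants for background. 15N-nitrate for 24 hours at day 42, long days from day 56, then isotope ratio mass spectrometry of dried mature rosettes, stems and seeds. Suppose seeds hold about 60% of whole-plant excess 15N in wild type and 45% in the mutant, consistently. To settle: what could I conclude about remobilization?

The obvious reading is that the mutant remobilizes nitrogen to its seeds less efficiently. The pulse comes two weeks before the switch to long days, so the label enters vegetative tissue well before there are seeds to fill. Label found in mature seeds has therefore been held in the plant and moved later.

What could undo this is unequal uptake. The mutant may be smaller or absorb nitrate more slowly, and replicate plants won't take up identical amounts in 24 hours. That would matter if the comparison were of seed enrichment or the absolute amount of seed 15N. Here, though, each plant's seed label is divided by its own total recovered label. A plant that absorbs 100 units and puts 60 into seeds scores 60%, as does one that absorbs 50 and puts in 30. The tracer behaves essentially like ordinary nitrogen, so carrying less of it doesn't change where it goes. Poor uptake would distort the ratio only if enrichment were barely above background, which is unlikely after a day's labelling of nitrogen-limited plants and would be evident against the unlabelled controls.

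For the calculation, excess 15N in each organ is dry mass multiplied by nitrogen fraction and by excess 15N atom fraction. The seed share is then taken over the sum of rosette, stems and seeds, so the total means the harvested shoot.

The obvious reading holds. With a consistent difference across eight plants per genotype, losing the three cytosolic glutamine synthetases reduces remobilization of vegetatively acquired nitrogen to seeds under low nitrate, by about 15 percentage points, or a quarter of the wild-type share. The mutant leaves 55% of its label in rosette and stems, against 40% in wild type, and those two fractions will show where it stays. Substantial remobilization continues without these isoforms.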